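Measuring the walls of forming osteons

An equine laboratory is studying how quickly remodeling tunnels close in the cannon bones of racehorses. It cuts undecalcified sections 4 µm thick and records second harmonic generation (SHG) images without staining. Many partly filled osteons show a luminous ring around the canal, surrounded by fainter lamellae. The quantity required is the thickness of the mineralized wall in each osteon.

Take the wall's inner boundary from a mineral map of the same section, and expect the luminous ring to lie on its unmineralized side. Deep osteoid can give stronger SHG than mature bone while containing far fewer fibrils. Its collagen molecules appear to be ordered already, and mineral may weaken the signal from bone. Including the ring would overstate the wall by roughly 8 µm, an amount too variable to subtract as a constant.

After SHG imaging, record a backscattered electron image of each osteon. An adjacent section cannot substitute when the feature is so narrow. Superimpose the images using osteocyte lacunae. Canal margins make poor landmarks because osteoid can be invisible in high-energy backscatter images. Provisionally label the band with SHG but little or no mineral as deep osteoid, and measure from the cement line to the mineral edge.

This brightness pattern rests on limited evidence, so confirm it in the equine overlays. Some forming surfaces lack the band, and the pattern should not be assumed in woven bone, thick specimens or decalcified tissue.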